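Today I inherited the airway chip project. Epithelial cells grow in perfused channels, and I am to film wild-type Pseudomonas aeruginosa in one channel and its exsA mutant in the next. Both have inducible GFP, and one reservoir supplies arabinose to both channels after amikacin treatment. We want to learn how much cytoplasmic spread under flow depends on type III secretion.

I need separate reservoirs and different labels. Arabinose induction of GFP can dampen secretion and spread, nudging wild type toward the mutant's vacuolar pattern, and I cannot expect flow to prevent that. Wild type will instead carry a type III secretion promoter driving GFP. Only the mutant, unable to fire that promoter, gets the inducible plasmid and sugar. My wild-type results will then omit bacteria whose system stays off. The evidence is narrow, so I will first gauge the bias by filming wild type with each label on spare chips.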